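Reading quickly, I would have concluded that the gum bacterium Tannerella forsythia recently gained virulence genes. But ancient dental plaque often holds a sister species that lacks them, and its DNA gets filed under the familiar name. A changing mixture of species passes for evolution. My note: before believing any comparison across time, ask who was counted at each end.

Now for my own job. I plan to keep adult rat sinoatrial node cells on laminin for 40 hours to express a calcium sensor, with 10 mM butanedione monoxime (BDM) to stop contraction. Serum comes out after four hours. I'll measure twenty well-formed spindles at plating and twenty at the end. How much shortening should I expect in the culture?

My two samples also earn the same label without necessarily representing the same population, so a change in membership could cancel a real trend. At plating, well-formed spindles may be typical. Later they may be a hardy remnant. Whereas the plaque mixture invents a change, mine would erase one: I could measure almost no shortening in a dish full of rounded cells.

That can happen in adult mouse sinoatrial cells. In BDM they shorten and round up by 40 hours, as they do without it, although a few still look fresh. For unknown reasons, 20 µM (S)-nitro-blebbistatin preserves both length and spindle fraction, while about 6.5 µM blebbistatin preserves length but loses some spindles. Results elsewhere are mixed, and for rat I have only a suspicion.

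I'll therefore split three isolations among those supplements and plain medium, treating the mouse doses as starting points. In random wide fields at 0 and 40 hours, I'll record midline lengths, cells per field, and spindles as a percentage of all cells, rounded ones included.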